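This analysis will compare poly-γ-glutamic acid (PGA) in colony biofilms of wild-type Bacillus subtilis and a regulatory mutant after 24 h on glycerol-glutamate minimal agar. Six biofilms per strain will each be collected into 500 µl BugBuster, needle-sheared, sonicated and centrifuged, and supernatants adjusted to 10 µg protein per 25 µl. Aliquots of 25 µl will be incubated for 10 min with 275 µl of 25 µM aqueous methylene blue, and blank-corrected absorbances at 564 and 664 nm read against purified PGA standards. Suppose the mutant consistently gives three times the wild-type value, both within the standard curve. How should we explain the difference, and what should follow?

Let's start with what the dye sees. Methylene blue stacks on polyanions, shifting absorbance from 664 nm towards shorter wavelengths. PGA does this, but RNA, DNA and teichoic acids also bind the dye, and we have sonicated whole biofilms in detergent with no step that separates them.

Is that background big enough to matter? Each well holds about 7 nmol of dye. Alongside 10 µg of bacterial protein, we might roughly expect 2–4 µg of nucleic acid, or 6–12 nmol of phosphate. That is already comparable to all the dye present. Abundant PGA could still dominate, but we haven't established that it is abundant, and falling within a pure PGA curve says nothing about identity.

We also divide by protein. A regulatory mutant can change matrix protein, sporulation and ease of lysis, shifting both the denominator and the nucleic acid released. That alone is less likely to give threefold, but it could contribute.

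So we can say that the mutant has three times the dye response, in PGA equivalents, per unit of extracted protein. More PGA is plausible, but this assay alone cannot establish it. Next we should delete pgsB in both backgrounds and process those biofilms identically, also comparing extracts after nuclease digestion and removal of the fragments. If the excess survives that cleanup and disappears without pgsB, we can attribute it to PGA, size it after background subtraction and go on to examine regulation of the pgs operon.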